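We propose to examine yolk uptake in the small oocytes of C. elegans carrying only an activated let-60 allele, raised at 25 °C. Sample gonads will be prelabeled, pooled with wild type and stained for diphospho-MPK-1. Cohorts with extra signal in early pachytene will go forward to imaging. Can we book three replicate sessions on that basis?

Variation between slides is the obvious objection, but pooled staining answers it. More interesting is that the bookings rest on an upstream signal, which promises too much whenever it becomes uncoupled from the outcome. That happens with staining confined to the gonad loop: rskn-1 loss produces it while leaving oocytes normal, suppressing activated Ras and enhancing weak mpk-1.

To be misled that way, however, you would need signal in an uninformative region, or another lesion that interrupts the response. You are scoring early pachytene, where precocious activation is linked to small oocytes, in a Ras single mutant known to make them at this temperature. The ordinary reading holds, so select cohorts as described and book the three sessions.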